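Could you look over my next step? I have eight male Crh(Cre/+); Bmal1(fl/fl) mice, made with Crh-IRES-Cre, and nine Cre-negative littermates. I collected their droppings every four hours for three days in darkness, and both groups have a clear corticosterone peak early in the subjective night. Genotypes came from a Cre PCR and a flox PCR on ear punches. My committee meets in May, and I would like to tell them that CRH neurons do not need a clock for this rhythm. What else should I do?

Hold that conclusion, because your mice probably still have the clock. A single Crh-IRES-Cre allele tends to leave BMAL1 protein in paraventricular CRH neurons, so a normal rhythm is what you would see whether or not their clock matters.

First, mate your Crh(Cre/+); Bmal1(fl/fl) males with females of the same genotype. About one pup in four will be Crh(Cre/Cre), and those are your knockouts. Add a wild-type Crh reaction to your genotyping so that you can identify them.

Second, raise Crh(Cre/Cre); Bmal1(+/+) mice from the parental line. They let you test for side effects of the insertion without sacrificing deletion. If their rhythms, activity or CRH neuron counts are abnormal, do not use homozygotes.

Third, check the deletion yourself, since other labs have had mixed results. Give one-copy and two-copy floxed mice intraventricular colchicine, perfuse 24 hours later, and co-stain CRH and BMAL1. Look for loss in CRH neurons, with neighboring cells and the suprachiasmatic nucleus spared.

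Then repeat your collection, looking in each mouse for lower, irregularly timed peaks above unchanged troughs.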